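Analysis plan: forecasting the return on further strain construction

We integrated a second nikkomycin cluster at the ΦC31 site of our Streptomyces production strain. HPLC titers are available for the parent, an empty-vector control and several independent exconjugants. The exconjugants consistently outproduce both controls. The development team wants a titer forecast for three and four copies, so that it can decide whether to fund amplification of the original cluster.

The usual forecast extrapolates titer against copy number, but that slope includes any benefit from the added copy's new chromosomal context. Amplifying the native locus would not reproduce that benefit. One relocated copy can match two copies, although it can also give no gain.

We will therefore delete the native cluster, including all regulatory and resistance genes carried on the construct, and confirm that production stops. We will integrate the same parent-derived construct into this strain, verify copy number and location in all engineered strains, and ferment several independent clones of each beside the parent.

With E as the empty-vector titer, R the relocated single-copy titer and D the two-copy titer, R − E measures relocation and D − R measures the benefit of also having the native copy.

- If R matches E and D exceeds both, we will recommend piloting amplification, without assuming linear gains.
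- If R matches D, we will withhold the forecast, since relocation suffices, although precursors might cap both.
- If R is intermediate, only D − R will count toward the funding case.

Evidence for position effects in native producers is thin and differs between labs, so the team should require this check in our own strain.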